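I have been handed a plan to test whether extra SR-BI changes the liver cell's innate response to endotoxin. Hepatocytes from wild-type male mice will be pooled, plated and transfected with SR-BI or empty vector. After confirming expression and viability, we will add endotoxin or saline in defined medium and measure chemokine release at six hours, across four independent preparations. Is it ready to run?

Boosting an uptake receptor makes me pause, because one tissue's gain can deprive another, whose failure then colours the readout. In a mouse, extra liver SR-BI can exhaust adrenal lipid, probably by diverting HDL cholesterol, and the resulting corticosterone shortage can imitate a direct immune effect.

For that to happen, the overexpressing cells must share a circulation with an adrenal gland. Mine never will. They acquire the construct only in the dish, and both groups come from one pool, with the same hormonal history and the same medium.

I will run it as written, comparing the endotoxin response of SR-BI and empty-vector wells within each preparation.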